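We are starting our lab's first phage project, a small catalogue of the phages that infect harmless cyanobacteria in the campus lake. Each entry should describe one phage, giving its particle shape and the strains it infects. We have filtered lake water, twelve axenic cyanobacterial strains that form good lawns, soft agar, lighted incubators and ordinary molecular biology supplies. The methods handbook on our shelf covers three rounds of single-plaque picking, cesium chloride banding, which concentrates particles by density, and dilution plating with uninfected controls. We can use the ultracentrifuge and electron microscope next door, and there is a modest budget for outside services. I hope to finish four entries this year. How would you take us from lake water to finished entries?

The handbook suggests a natural route, which is to plate lake water on all twelve strains, pick plaques three times, band the particles, image them and test host range. The question is whether that guarantees that the picture and the host list in an entry belong to the same single phage.

Contaminating bacteria are an unlikely source of confusion, since the hosts are axenic and the water is filtered. Clearing by toxins could mimic infection, but dilution to individual plaques distinguishes the two. Cesium chloride damages some phages, but titres before and after banding would reveal that, and unbanded lysate can be imaged instead.

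Hidden mixtures are harder to dismiss. Repeated picking removes most passengers, but a second phage could persist by sticking to the first, depending on it or emerging from the host genome during infection. Uninfected controls could look normal throughout. Banding need not separate such particles, because many tailed phages have similar densities, and similar shapes would defeat microscopy. An entry could then combine one phage's portrait with another's hosts. The reverse error is also plausible, since four plaques from one lake could be the same phage. Sequencing addresses both risks, and small genomes should fit a modest budget.

The first months should therefore go to plating, with enrichment if plaques are scarce, and to purifying six to eight candidates, preferably from different hosts. Each is then grown into one master stock. Nuclease-treated particles from that stock are extracted and their DNA sent for sequencing, with all assembled sequences examined, not just the largest. One dominant phage genome supports purity, although it cannot exclude rare or RNA passengers. Duplicates are merged and mixtures repurified.

Each accepted stock then supplies both the micrographs and the dilution plating on all twelve strains, with only discrete plaques counted as infection. Four entries look feasible, though the lake's yield is uncertain. The recommended route is the handbook's, with each stock sequenced before it is described as one phage.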